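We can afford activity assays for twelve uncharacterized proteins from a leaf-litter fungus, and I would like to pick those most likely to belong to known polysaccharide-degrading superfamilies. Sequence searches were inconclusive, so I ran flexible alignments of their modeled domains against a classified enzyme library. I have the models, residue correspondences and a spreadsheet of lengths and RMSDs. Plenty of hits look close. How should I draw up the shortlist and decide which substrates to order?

Your substrate choices depend on the superfamily assignments, so secure those first. An RMSD measured after fragments move independently can look excellent for an unrelated enzyme, even when bends are penalized. Ranking on it could waste your assays. Use the existing correspondences, but make each domain fit as one solid object.

1. Export the N matched pairs for each hit. If possible, take them before any final extension under a rigid distance cutoff, which alters both length and RMSD.
2. Retrieve their Cα positions from the original models, ignoring all fragment transformations.
3. Subtract each domain's matched-atom centroid to obtain column vectors aᵢ and bᵢ.
4. Build H = Σ bᵢaᵢᵀ, compute the singular value decomposition H = USVᵀ, and set R = V diag(1, 1, det(VUᵀ)) Uᵀ.
5. Compute RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N) without removing outliers. It should generally exceed the flexible value for those residues.
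6. Repeat for library pairs of known relationship. Using s = RMSD − mN, select m and an upper cutoff that reject the most nonhomologs at the sensitivity you need, perhaps 90%.
7. Test on superfamilies excluded from tuning. The size of the benefit is not established, so compare true negative rates for both RMSDs at equal sensitivity. Keep sequence-similar decoys apart from random pairs, which flatter performance.
8. If you want p-values, check that s is approximately normal for random unrelated pairs, standardize with their mean and standard deviation, and use the lower tail.

Rank the passing candidates from lowest s upward. Look over rejected hits for large hinge motions, and consider rescoring their domains individually. Since this score may not distinguish ancestry from a merely shared fold, favor candidates that also retain the expected catalytic residues. Choose your twelve from these, and order several substrates used by each assigned superfamily, because relatives can differ in specificity.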